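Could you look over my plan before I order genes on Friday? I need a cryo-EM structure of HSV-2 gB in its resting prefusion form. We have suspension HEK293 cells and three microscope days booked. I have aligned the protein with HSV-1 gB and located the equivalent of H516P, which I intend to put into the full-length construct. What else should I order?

Most people would transfer that proline first, but in HSV-1 it traps an open, primed intermediate, because closed gB needs a straight central helix just as postfusion gB does. Order full-length wild type instead, and extract it gently in DDM/CHS at pH 8, which leaves HSV-1 gB roughly four-fifths closed. For a uniform sample, also order the aligned equivalent of S392C/A527C, without proline. Transfer to HSV-2 is an inference, so classify both datasets in 3D and look for straight, bundled helices beneath a sealed apex.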